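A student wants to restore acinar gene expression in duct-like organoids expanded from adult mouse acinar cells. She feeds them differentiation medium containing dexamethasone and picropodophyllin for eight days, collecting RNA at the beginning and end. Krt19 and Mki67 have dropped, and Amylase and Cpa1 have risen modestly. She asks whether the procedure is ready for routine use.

Calling this a finished protocol would mistake the loss of ductal features for acinar maturation and overlook a schedule that suppresses the desired genes.

**1. Why are her results insufficient?**

Krt19 and Mki67 decline whether the drugs are given briefly or continuously. Enzyme genes behave differently. The two drugs initiate their recovery, but the strong late increase follows withdrawal. Beyond day 4, dexamethasone depresses Amylase and Cpa1, while picropodophyllin depresses at least Amylase. With only one schedule, she cannot see what she has lost. Saving picropodophyllin for the second half would also place it in the period when it hinders maturation.

**2. How should she run the next culture?**

She should start with early-passage organoids. Her base should be Advanced DMEM/F12 without EGF, containing B-27, HEPES, GlutaMAX, 1 mM each of N-acetylcysteine and nicotinamide, 4 µM CHIR-99021, 5 µM DAPT and 0.25 µM CP-673451. It also needs JNK-IN-8, IDE1, DMH1 and tofacitinib at 2 µM each.

Only the feeds on days 0 and 2 receive 10 µM dexamethasone and 0.2 µM picropodophyllin. The feeds on days 4 and 6 are complete changes into base without either drug. She harvests on day 8.

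**3. How can she tell whether the change helped?**

She should grow base-only, pulsed and continuously treated wells in parallel and sample them on days 0, 4 and 8. Induction of Fkbp5, Tsc22d3 and Sgk1 on day 4 confirms glucocorticoid activity, but Amylase and Cpa1 determine the choice. With ΔCt defined as target minus reference Ct, the pulse's fold advantage is 2^(ΔCt of continuous − ΔCt of pulse). Amylase secretion in response to ceruletide adds a functional check.

Support for the exact timing is thin, so she should repeat this with separate mice. Recovery will be partial, and the best pulse length remains unknown.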